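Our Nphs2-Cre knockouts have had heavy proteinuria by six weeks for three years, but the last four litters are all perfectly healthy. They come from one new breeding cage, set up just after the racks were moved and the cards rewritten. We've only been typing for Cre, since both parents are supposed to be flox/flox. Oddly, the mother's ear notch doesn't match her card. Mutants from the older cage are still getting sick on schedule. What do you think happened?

Most likely the wrong female went into that cage during the move, and she carries no floxed allele. Her Cre-positive pups would all be flox/+, so they'd look like knockouts on your Cre PCR and stay healthy. The older cage shows that the model itself still works.

Take fresh biopsies from both parents and several Cre-positive pups. Type them for Cre and the floxed and wild-type alleles, alongside known controls.

- If she is wild type and the pups are flox/+, you have your answer. Replace her with a verified flox/flox female.
- If she is flox/+, about half the Cre-positive pups should be affected, so four healthy litters make this unlikely.
- If the pups really are flox/flox, check that the Cre is Nphs2-Cre with a driver-specific PCR, since generic primers won't distinguish lines. Run urine albumin to creatinine ratios too, in case a different background has made the disease milder.

Meanwhile, set up a replacement pair from the older cage's stock, genotyping both first. Keep the four litters out of experiments and breeding, as she may carry other alleles, and flag any data already collected from them.

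Look for the female whose notch does match that card, too. If it was a straight swap, she may be producing unexpected pups in someone else's cage. From now on, type every new breeder for both loci.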